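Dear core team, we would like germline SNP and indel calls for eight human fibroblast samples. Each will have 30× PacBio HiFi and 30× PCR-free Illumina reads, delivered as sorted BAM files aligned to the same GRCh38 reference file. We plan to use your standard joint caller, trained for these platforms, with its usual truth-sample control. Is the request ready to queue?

Incompatible coordinates are the commonest worry, and your shared reference file rules them out.

A second data source can also degrade an already good answer, but that takes weak, conflicting evidence. Shallow R9.4.1 Nanopore supplies it through unreliable repeat lengths, which is why it can worsen good Illumina calls, particularly indels. Your request contains no shallow, noisy input. Both read sets are deep and accurate, and adding Illumina to 30× HiFi tends to improve indels.

Reports on joint calling aren't uniform, so read the control's scores as usual when they arrive. Nothing needs changing, and we'll queue all eight for joint calling.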